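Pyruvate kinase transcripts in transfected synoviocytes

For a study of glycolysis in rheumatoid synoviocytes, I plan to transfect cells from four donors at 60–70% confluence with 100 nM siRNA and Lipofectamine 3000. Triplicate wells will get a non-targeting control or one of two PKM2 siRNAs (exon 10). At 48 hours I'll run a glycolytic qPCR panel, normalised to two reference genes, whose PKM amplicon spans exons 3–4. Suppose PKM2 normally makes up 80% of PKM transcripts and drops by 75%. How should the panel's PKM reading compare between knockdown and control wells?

Reading knockdown by qPCR is simplest for a gene with one transcript, where the siRNA and primers recognise the same molecules. PKM departs from that case because it produces two main isoforms through mutually exclusive splicing. PKM1 contains exon 9, PKM2 contains exon 10, and both contain exons 3 and 4. The panel therefore counts both, with the same amplification efficiency because the amplicon is identical.

One concern is that the siRNAs might also silence PKM1, given how similar the isoforms are. However, siRNAs act mainly on mature cytoplasmic mRNA, and mature PKM1 lacks exon 10. Exons 9 and 10 are related, but differ enough in nucleotide sequence that efficient cross-silencing is unlikely, particularly with both siRNAs. Even a 25% loss of PKM1 would shift the total by only five percentage points.

The other concern is that surviving PKM1 could mask the knockdown. A shared amplicon tracks the targeted isoform well only when that isoform dominates. This would fail in PKM1-rich material such as skeletal muscle, but these synoviocytes have 80% PKM2, so the dilution is modest. Destroying mature PKM2 message also does not directly redirect splicing towards exon 9, and PKM1 would have to quadruple to erase the decrease.

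Of every 100 PKM transcripts in control wells, 80 are PKM2 and 20 are PKM1. A 75% knockdown leaves 20 PKM2 transcripts alongside the unchanged 20 PKM1 transcripts, giving 40 in total.

The panel's PKM reading in knockdown wells should therefore be about 0.40 of control, a 60% decrease, corresponding to a normalised Ct about 1.3 cycles later. That is the expected total-PKM result for a 75% PKM2 knockdown. Reporting the isoform's own decrease directly would require an exon 10-specific assay, which should read about 0.25 of control.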